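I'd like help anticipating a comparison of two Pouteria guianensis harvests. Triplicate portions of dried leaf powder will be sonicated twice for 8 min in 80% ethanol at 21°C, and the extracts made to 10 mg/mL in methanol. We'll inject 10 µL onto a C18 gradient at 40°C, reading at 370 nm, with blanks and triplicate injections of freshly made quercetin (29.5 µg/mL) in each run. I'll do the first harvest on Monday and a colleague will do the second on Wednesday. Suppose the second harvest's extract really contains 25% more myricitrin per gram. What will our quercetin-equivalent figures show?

The second harvest should come out about 25% higher in quercetin equivalents per gram of extract, a ratio near 1.25.

Myricitrin peak area is proportional to concentration within the detector's linear range. Its response at 370 nm differs from quercetin's, but by the same factor for both harvests, so that cancels in the ratio.

Harvest does coincide with analyst and day, which raises the question of whether either could obscure the difference. Each run has its own fresh quercetin standard, so a change in detector response or injection volume affects sample and standard together and largely drops out. What remains is mainly weighing, dilution and extraction technique. With fixed solvent, time and temperature, these typically contribute roughly a few percent, and expressing the result per gram of extract further reduces the influence of total yield. That is much too small to hide a 25% increase. You might measure something like 20 to 30%, and the two sets of triplicates should be clearly separated.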